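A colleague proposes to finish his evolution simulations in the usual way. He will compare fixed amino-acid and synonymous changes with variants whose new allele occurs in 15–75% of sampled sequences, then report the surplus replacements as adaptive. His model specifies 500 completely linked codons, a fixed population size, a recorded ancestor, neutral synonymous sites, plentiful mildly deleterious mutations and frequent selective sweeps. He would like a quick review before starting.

His total will be too high. In such simulations, deleterious mutations ride to fixation with beneficial ones, and his window credits them to adaptation. That window is the better choice when mildly deleterious mutations are scarce, but his are plentiful.

He should count amino-acid variants (PA) and synonymous variants (PS) at all derived frequencies from 15% to just short of fixation. The McDonald–Kreitman estimate is then kA − kS × PA/(PS + 1), where kA and kS are the corresponding fixed changes. This lessens the inflation without guaranteeing its removal. Approve the analysis with the 75% ceiling deleted.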